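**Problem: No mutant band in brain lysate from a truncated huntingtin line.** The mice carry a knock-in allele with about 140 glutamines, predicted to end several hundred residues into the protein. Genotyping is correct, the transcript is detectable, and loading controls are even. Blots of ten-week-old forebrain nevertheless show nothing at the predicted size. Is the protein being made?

**Remedy:** Repeat the blot with mEM48, initially at 1:50, on nitrocellulose. At endogenous expression, 1C2 can overlook this protein despite its expanded repeat, and PVDF can lose it. mEM48 shows the soluble form and, if you transfer the stack, aggregates.

Even a long allele may yield only an exon 1-sized product, around 50 kDa on Tris-glycine gradients or around 100 kDa on Tris-acetate. Locate it with repeat-matched exon 1 transgenic lysate, and require its absence from wild type. Experience differs among laboratories, so verify the antibody and membrane choices on duplicate lanes.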